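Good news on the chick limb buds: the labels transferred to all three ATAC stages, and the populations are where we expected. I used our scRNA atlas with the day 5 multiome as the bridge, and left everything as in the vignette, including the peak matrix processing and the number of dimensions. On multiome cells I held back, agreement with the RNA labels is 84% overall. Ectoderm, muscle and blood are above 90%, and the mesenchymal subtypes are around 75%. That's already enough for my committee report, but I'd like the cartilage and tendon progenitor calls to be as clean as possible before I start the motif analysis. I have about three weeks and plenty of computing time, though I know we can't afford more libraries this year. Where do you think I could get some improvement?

Your best gain is probably from redoing the transfer on mesenchyme alone. Nothing looks wrong: 75% is respectable for subtypes that form a continuum, but the whole-limb dimensions are largely spent separating major lineages. Subset the atlas, bridge and query, then recompute variable features, PCA and LSI.

Next, keep the bridge but try gene activity in place of peaks, which can reduce errors, probably because it is less sparse. Count gene bodies plus 2 kb upstream, normalise bridge and query identically, then rebuild the bridge's ATAC reduction and reproject. It may not help subtypes distinguished mainly by enhancers, so compare cartilage and tendon errors with both inputs.

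For peaks, which your motifs need either way, call them per mesenchymal cluster with MACS2, merge them, and recount both bridge and query to capture missed subtype enhancers. Then try 20, 30 and 50 dimensions, dropping components that track depth. Tune by cross-validation within the bridge, saving your held-back cells for the final comparison.

Check the confusion matrix before spending long on tuning. If errors fall between neighbouring states, the RNA labels may themselves be uncertain, and merging those states will help more. Expect weaker calls at the stages furthest from day 5, which your test doesn't cover, and inspect SOX9, COL2A1 and ACAN for cartilage, and SCX and TNMD for tendon.

For motifs, purity matters more than labelling every cell. Choose a score cutoff giving about 90% precision in cross-validation, keep a few hundred cells or more per group, and compare within stage against GC-matched background peaks. I'd give tuning a week. If it gains little, filter your current labels this way and start the motifs.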